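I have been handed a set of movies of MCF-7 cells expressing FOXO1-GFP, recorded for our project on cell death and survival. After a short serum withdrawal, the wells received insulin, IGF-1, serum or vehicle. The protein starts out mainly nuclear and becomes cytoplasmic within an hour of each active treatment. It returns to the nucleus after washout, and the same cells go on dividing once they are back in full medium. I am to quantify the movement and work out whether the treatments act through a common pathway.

My first thought is whether these nuclei could simply be losing their contents. That is a concern when treatments kill cells, because one lethal stimulus may release a protein selectively while another lets it out along with its neighbors. In that setting I would image a related nuclear protein under each treatment before proposing a shared mechanism.

These cells, though, take FOXO1 back into their nuclei and go on to divide. Their nuclei are working, and there is no death process to cause general release. I can do the ordinary translocation analysis without adding a paralog series.

First I will outline each nucleus and cell, discarding saturated or poorly focused images. After subtracting background, I will calculate C/(C+N) in every frame, with C as the integrated cytoplasmic signal and N as the integrated nuclear signal.

Next I will subtract each cell's starting value and summarize the size and speed of its response. I will average within each independent experiment and compare the treatments with vehicle, since cells sharing a well are not independent replicates. Staining or fractionating endogenous FOXO1 will tell me whether the fusion protein behaves faithfully.

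Then I will test the obvious candidate. All three treatments activate PI3K and AKT, and phosphorylation by AKT promotes the nuclear exclusion of FOXO1. I will repeat each treatment with an AKT inhibitor, include an inhibitor-only well, and check FOXO1 phosphorylation by blot. A FOXO1 mutant lacking the AKT phosphorylation sites will provide the genetic test.

If the inhibitor and the mutation both keep FOXO1 nuclear under all three treatments, I will report shared AKT-dependent relocation. If one treatment escapes the block, I will follow it up separately. Whether relocation changes target gene expression would take another experiment, so today I will start on the segmentation.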